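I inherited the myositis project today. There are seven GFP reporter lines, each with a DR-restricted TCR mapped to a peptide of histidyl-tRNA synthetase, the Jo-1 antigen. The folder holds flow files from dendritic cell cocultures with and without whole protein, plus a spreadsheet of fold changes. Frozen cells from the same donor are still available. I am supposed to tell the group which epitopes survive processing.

What am I dividing by? Every cell that makes proteins needs this synthetase, so the wells without added protein still contain Jo-1. If the dendritic cells display it, a good TCR could be nearly saturated there, and I would mislabel its epitope cryptic. I don't know that this is common, but these ratios cannot exclude it.

So I need to take the baseline apart. I'll rerun unloaded and loaded cells with anti-DR or isotype, both at 10 µg/mL. Reporters alone will expose tonic signaling.

I also need somewhere for added protein to show an effect. I'll thaw the donor's monocytes, which present less efficiently and may start lower.

My new columns, in percent GFP-positive cells, will be loaded minus unloaded, and unloaded isotype minus unloaded anti-DR. Replicates and an irrelevant TCR will define noise. A blockable gain in the first column counts as processing. A large second column keeps the line in play and sends me to its monocyte result.

That could still be alloreactivity or another peptide. I won't write "endogenous Jo-1" without knockdown and extra donors sharing just the restricting allele.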